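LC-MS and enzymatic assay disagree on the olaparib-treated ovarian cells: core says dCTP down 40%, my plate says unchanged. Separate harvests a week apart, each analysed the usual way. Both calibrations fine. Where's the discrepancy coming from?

I'd suspect the harvests first. Olaparib changes cell cycle distribution and cell size, so differences in confluence or timing can shift dCTP. Also check the denominators today, because larger cells can look unchanged per cell but depleted per milligram of protein. If the core normalizes to NTPs, these can rise after DNA damage and mimic depletion. That varies by drug and line, so check their NTP and dCTP amounts per intact cell.

Next is assay bias. Polymerases can incorporate ribonucleotides, so abundant CTP can mask falling dCTP, while ion suppression can distort LC-MS without a labelled dCTP standard. Clean calibrations exclude neither.

Harvest three treated and control pairs, extract each once, and split the extracts between methods, normalizing both per intact cell. Agreement points to the earlier harvests, preparation or normalization. If they still differ, run a dilution series and dCTP spike recovery on both. Failing a clear result, I'd favour LC-MS with a labelled internal standard.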